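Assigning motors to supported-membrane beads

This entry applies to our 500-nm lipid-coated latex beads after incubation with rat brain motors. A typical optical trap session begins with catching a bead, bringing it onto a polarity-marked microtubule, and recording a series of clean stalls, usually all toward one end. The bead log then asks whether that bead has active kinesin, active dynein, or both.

That whole series comes from one orientation, so it can miss motors elsewhere on the membrane.

1. Move the bead well above the microtubule and glass, because contact probably restricts turning.
2. Block the beam briefly to let it tumble, keeping it in sight to avoid swapping beads.
3. Retrap it and record on the original microtubule, giving different motors a chance.
4. Repeat, logging active placements as trials, since consecutive stalls are not independent.
5. Enter "both" after clear stalls each way. Otherwise, complete six placements if first-placement directions split evenly across beads, or fourteen if they split 80:20, to keep predicted misses below 5%.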